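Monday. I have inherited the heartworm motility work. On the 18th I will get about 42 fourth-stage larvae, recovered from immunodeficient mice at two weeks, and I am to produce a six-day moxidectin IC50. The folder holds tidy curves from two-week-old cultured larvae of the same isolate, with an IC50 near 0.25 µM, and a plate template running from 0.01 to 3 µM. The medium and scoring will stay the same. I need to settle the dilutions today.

Above all, I must take the series up to at least 100 µM, solubility permitting. That is 400 times the folder's IC50. Cultured larvae keep moving despite being stunted, probably leaving them unusually easy to paralyse, so those tidy curves are no reassurance. With mouse-reared larvae I should expect tens of micromolar, which the template would miss completely.

I can afford six larvae each at vehicle, 0.25, 3, 10, 30, 60 and 100 µM. Moxidectin dissolves poorly, so this week I will look for precipitate in complete medium. I will add 200 µM only if it stays dissolved, match the vehicle to my highest solvent level, and list concentrations as nominal.

The expected shift rests on sparse data, so I want cultured larvae running alongside, with length and moulting recorded for both.

I will fit day-six percentage immotile against concentration C as bottom + (top − bottom) × C/(IC50 + C). If I never reach half, I can only say that the IC50 exceeds my top usable dose. A missing plateau makes it approximate. Neither outcome would itself show resistance or failure in animals.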